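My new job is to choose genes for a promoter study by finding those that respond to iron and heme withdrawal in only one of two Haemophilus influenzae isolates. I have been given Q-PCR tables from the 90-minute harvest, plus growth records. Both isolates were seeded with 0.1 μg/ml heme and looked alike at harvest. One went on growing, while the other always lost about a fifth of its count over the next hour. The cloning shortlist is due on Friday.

I cannot shortlist from these tables yet. The second isolate's later loss, though small, means its RNA may already have been erratic at harvest, so an apparent strain difference could be noise. Counts cannot tell me how much.

I will test seed heme levels, including 2 μg/ml, and take the lowest at which both isolates stay viable through 150 minutes, show clear regulation, and give repeatable RNA and transcript yields across independent cultures. Then I will remeasure both from that shared seed condition, so treatment is not confounded with strain, and pick promoters.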